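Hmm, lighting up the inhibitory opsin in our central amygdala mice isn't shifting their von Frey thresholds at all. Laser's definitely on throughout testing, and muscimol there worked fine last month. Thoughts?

My best bet is that the light isn't silencing enough of the CeA, especially if it stays on throughout a long test. The muscimol result suggests the site and assay are sound. I'd check these in order:

1. Too little light may be reaching the opsin. Measure output through a spare implant, aiming for about 5 to 10 mW for Arch or halorhodopsin, and confirm the wavelength matches. Then section a couple of mice. Tips should sit about 0.2 to 0.5 mm above strong expression, on the same side or sides as the muscimol.

2. Inhibition may fade under continuous light, which also heats tissue. Try 5 to 10 seconds around each filament application, ramping off and leaving 30 to 60 seconds between trials. If you're using Arch and need continuous light, consider eNpHR3.0, since in some neurons it keeps working while Arch's effect fades within a minute or so. That may not hold in the CeA, so confirm it by recording.

3. You may be silencing different cells. Muscimol hits nearly everything, whereas PKCδ and somatostatin neurons can push sensitivity in opposite directions. If your targeting is selective, try a pan-neuronal construct.

4. There may be no hypersensitivity to reverse. If muscimol worked in injured mice, match that model and time point.

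The quickest split is to measure power, then retest with brief, interleaved light trials and a blinded tester. If thresholds stay flat, record during illumination before running more behavior. Compare early and late firing over the full light period, since brief pulses won't reveal fading. Poor suppression from the start would send me to stGtACR2, or hM4Di for inhibition lasting the whole session.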